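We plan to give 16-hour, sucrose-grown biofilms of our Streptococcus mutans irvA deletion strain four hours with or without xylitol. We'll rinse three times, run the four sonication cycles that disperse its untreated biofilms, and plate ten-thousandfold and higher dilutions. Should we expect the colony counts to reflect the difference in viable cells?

Most people would ask about xylitol reaching the agar, but your rinses and dilutions make that negligible. More interesting is your reliance on a separation step tested only on controls, since things that remain merged get counted once. Analysts can similarly undercount the variables that neurons encode, probably because related response patterns fuse into one cluster.

To bias your comparison, though, treatment must change how many cells stay together. In the wild type it does: xylitol brings sonication resistance within four hours, apparently through a matrix-binding lectin, so dispersal must be calibrated on treated samples. That response needs irvA, and strains lacking it disperse normally after xylitol.

So yes, expect the counts to track relative viable numbers. Keep your four cycles for both groups and read the plates as usual.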